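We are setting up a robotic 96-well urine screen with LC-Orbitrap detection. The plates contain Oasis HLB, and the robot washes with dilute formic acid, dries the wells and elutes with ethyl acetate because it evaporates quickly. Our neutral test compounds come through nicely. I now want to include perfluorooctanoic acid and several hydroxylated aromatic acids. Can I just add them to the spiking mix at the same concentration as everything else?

Give one run to comparing sorbents before you make that mix. Plates have the same chemistry as cartridges, and HLB with an acidic wash and ethyl acetate can return as little as a tenth of some acidic or phenolic compounds. Your neutrals cannot reveal this. The evidence is sparse, and not every acid suffers, so test each target.

Dispense one urine pool onto HLB and a different polymer, such as Plexa. On each, assign blank wells, three wells given the complete mix before loading, and three whose eluates receive it afterwards. Percent recovery is 100 times the mean area of the early spikes divided by that of the late spikes. Use labeled analogs for anything already in the pool.

Where losses are large, switch plates or try a methanolic or basic eluent, which may work on HLB. Recheck the neutrals too, because polar ones can favor HLB just as strongly.

Finally, divide late-spike areas by solvent standard areas in both dilute and concentrated urine. Multiply this matrix factor by recovery to decide each compound's level in the mix.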